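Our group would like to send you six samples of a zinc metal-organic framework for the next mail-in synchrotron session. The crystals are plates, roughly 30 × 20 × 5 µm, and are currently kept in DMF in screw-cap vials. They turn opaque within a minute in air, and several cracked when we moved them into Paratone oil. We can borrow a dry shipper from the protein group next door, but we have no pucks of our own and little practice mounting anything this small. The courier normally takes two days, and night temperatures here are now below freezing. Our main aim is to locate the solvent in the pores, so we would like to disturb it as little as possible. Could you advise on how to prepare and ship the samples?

Please send the crystals in their mother liquor at ambient temperature, for mounting at our end. That disturbs the pore solvent least, and you will not need pucks or the dry shipper.

Pipette plenty of crystals into small vials, fill almost completely with the liquid they are already in, and close with PTFE-lined caps. Avoid washing or solvent exchange. Send two vials per sample if possible, and keep some back.

DMF freezes at about −61 °C, so frost matters only if your liquor is mostly water, but temperature swings could crack the plates. Bag the vials with absorbent and pack them in an insulated box with room-temperature gel packs. Dispatch early in the week, after checking the declaration with your safety office, as DMF is regulated for transport.

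Include a few millilitres of spare liquor, the safety data sheet, expected formulas, any known cells and a note about the air and Paratone damage. The cracking could reflect solvent loss or drag from the viscous oil, so the first choice is to mount straight from the liquor onto a fine mesh and cool immediately, with a thin perfluoropolyether oil as the fallback.

Before sending, photograph the crystals and leave one spare vial in the fridge overnight. If those plates crack or cloud, book temperature-controlled delivery.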